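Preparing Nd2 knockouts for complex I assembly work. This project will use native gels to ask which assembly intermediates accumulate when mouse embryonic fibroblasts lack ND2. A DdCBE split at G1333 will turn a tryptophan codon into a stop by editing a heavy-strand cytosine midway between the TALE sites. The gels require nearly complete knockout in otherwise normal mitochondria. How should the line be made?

1. Place G1333-C on the light-strand TALE. This edits better in 3T3 cells, perhaps through helix geometry. Try the reverse too, since these fibroblasts could differ.
2. Link the monomers with T2A and add a 3′K19 hammerhead ribozyme before the polyadenylation signal. Strong two-plasmid expression scatters mitochondrial edits that could confound assembly gels.
3. Express stably for at least four weeks, which usually recovers the two- to threefold loss in target editing.
4. Sequence the whole mitochondrial genome, because individual sites can stay raised. Run gels on highly edited lines whose other sites match untreated cells.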